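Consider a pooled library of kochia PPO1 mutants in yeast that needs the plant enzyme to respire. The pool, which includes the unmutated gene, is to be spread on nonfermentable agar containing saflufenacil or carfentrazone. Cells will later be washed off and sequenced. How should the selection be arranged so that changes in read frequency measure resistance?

Reads track cell numbers. If a mutant doubles m times and wild type w times, their ratio changes by 2^(m − w). A fully resistant, equally fit mutant manages the untreated number of doublings, g, so its enrichment is 2^(g − w). When wild type grows freely, this equals one and resistance is invisible.

We therefore need w near zero. Saflufenacil lowers w more at pH 3 than at pH 6, while carfentrazone lowers it more at pH 6. Plate wild type first, using 500 µM saflufenacil at pH 3 and 100 µM carfentrazone at pH 6, though smaller doses could serve. Select the pool only where wild type stalls.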